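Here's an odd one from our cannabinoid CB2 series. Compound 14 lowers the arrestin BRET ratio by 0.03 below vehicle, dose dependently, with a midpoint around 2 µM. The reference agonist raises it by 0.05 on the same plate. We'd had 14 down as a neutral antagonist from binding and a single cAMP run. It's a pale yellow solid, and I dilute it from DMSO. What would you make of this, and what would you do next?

My best bet is that 14 is an inverse agonist. CB2 is often constitutively active, binding does not establish efficacy, and one cAMP run could easily miss it. Colour is a less likely explanation, because a yellow compound absorbs blue donor light and should raise a conventional BRET ratio. Precipitation or cell damage remains possible, especially if 2 µM is far above its binding Ki.

1. Inspect both raw channels, then run the same dilutions on donor-only cells, a donor-acceptor fusion and an unrelated receptor pair. A similar fall in these points to an artefact.
2. Match DMSO across all wells, ideally at 0.1 to 0.3%, and check the top concentrations for cloudiness. Make serial dilutions in DMSO, then transfer into buffer containing 0.1% fatty-acid-free BSA.
3. Run SR144528 alongside as a reference inverse agonist. A shared floor, with no further fall when saturating concentrations are combined, supports a receptor effect.
4. Repeat cAMP three times with submaximal forskolin. Inverse agonism should raise cAMP above forskolin alone, an effect absent in parental cells and lost after overnight pertussis toxin.

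Wash the cells and assay without serum, since blocking residual endocannabinoids can mimic inverse agonism. If the BRET effect survives these controls but cAMP stays flat, report it as inverse agonism in the arrestin assay, without yet claiming bias.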